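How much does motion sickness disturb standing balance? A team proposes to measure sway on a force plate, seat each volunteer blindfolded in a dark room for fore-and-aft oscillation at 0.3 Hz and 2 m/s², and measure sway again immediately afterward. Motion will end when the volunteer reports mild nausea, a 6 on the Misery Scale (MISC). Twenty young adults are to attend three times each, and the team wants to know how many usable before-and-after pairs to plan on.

The usual calculation counts one pair per ride, giving 60, and assumes that anyone stopped at mild nausea can step straight onto the plate. That assumption fails in this motion. Over several sessions, roughly a quarter of people have at least one bout of retching or vomiting within 30 seconds of reporting 6.

Start with the timing. The second measurement is triggered by the 6, so the transfer to the plate falls in the same half minute as these bouts. The consent form must therefore mention vomiting, and bags and cleaning supplies must be within reach of both chair and plate.

Next, ask whether the bouts can be foreseen. Earlier ratings may climb evenly or flatten before the jump. The Oman sickness model always levels off under constant motion, so it cannot forecast a jump from a plateau. Preparation must cover every ride.

Now count. If N people attend k times and a quarter are affected, the affected rides number between about N/4, if each is affected once, and Nk/4, if each is affected every time. Here that means 5 to 15. Since the rate per ride is poorly known, take the cautious end:

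Usable pairs = Nk × (1 − 1/4) = 45, before other losses.

This is a planning allowance, based on young, mostly male adults of somewhat raised susceptibility. Record why each pair is lost, since omitting the sickest rides could bias the change in sway.

Finally, check what 6 means in a pilot. Define it as the first mild nausea, supply an independent stop control, and add a yes/no nausea question to each rating. Observe for five minutes, then ask about onset and strength at stopping. If nausea came much earlier or was strong, retrain and try stopping at any nausea. If retching followed its onset within seconds, try stopping at 5, or more cautiously 4, which sacrifices nausea data for protection that has yet to be demonstrated.

This team wants balance during nausea, so it should retain 6, prepare for vomiting, assist every transfer and budget for 45 pairs.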